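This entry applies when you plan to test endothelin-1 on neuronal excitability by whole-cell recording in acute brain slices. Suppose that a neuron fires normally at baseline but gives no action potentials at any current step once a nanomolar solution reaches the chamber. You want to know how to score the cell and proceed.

Don't score it as inhibited yet. In male mouse basolateral amygdala pyramidal neurons, 1 nM stops evoked firing, whereas 200 pM suppresses it partly. Nanomolar exposure may also constrict vessels and disrupt recordings, and the cause of the silence remains unproven.

Restart with fresh slices at 200 pM, checking the response if your preparation differs. Then try 1 nM while monitoring spikes, vessel diameter, resting potential, and series and input resistance. Count silence as inhibition only if the tissue is motionless, the recording is healthy, and stronger current or washout brings firing back.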